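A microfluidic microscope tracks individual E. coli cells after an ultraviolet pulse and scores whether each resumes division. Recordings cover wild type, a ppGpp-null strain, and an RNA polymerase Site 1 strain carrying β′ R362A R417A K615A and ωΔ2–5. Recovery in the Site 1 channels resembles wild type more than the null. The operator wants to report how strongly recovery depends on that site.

Residues I619, D622 and Q623 of β′ are all unchanged in this Site 1 strain.

**Question 1. Why does that matter for the report?**

These residues hold and recognize guanine. The strain has mainly lost phosphate contacts, so it may still bind ppGpp, although that needs direct measurement. Its good recovery could hide a large dependence on Site 1, however many cells are tracked.

**Question 2. Which strain should be loaded next, and what is expected?**

Load β′ K615A I619A D622A Q623A with wild-type ω, which disrupts the guanine pocket. Image it beside the controls over several doses, expecting sensitivity near the null's. Since resumed division differs from colony formation, confirm the ranking by plating. Include the pocket mutation in the null background, where it should cause no further defect.

**Question 3. What evidence is needed before calling any mild defect a small contribution?**

The allele must be shown to eliminate binding in the elongation complex. Titrate purified complexes against 0.1 µM radiolabeled ppGpp, spot onto nitrocellulose, and compare bound fractions with wild type. If binding persists, the site has not been fully tested.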